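When an annotation lists isoforms that your samples do not express, rMATS can return a much longer list of significant splicing events from the same reads. The extra calls include both real events and events whose structures are absent from the sample. In SIRV spike-in RNA, the list grows by about three quarters compared with an exact annotation, and false calls go from essentially none to about one in five, even at P < 0.001. Trusting the P value therefore means following up events that do not exist, while discarding all the extra calls loses real ones. Be alert whenever you use a broad reference on short reads, especially if switching annotations brings more hits.

This happens because rMATS builds candidate events from the annotation, so extra isoforms create extra candidates whether or not they are expressed. False candidates possibly reach significance by borrowing changing reads from exons or junctions shared with expressed isoforms. Alternatively, some could be real junction changes reported with the wrong exon boundaries. For real events, the splicing changes that rMATS estimates are no less accurate with the surplus.

When the annotation has surplus isoforms, use EventPointer BAM. Its call counts hold steady, and it makes fewer false calls than rMATS, though not with an exact annotation. It takes roughly 30 times longer. EventPointer ST and SUPPA2 avoid false structures but cannot find unannotated events. Surplus isoforms increase significant false calls in Shiba and LeafCutter too, but not in MAJIQ.

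Each event compares two paths, such as including and skipping an exon. Where the true transcripts are known, a workable rule is to accept an event only if each path fits at least one of them.

How much ordinary samples with multi-tissue references are affected is uncertain, so check yours if you use rMATS. Run it on the same alignments with the full annotation and with one limited to isoforms expressed in any condition, and match events by coordinates. For about 20 significant calls unique to the full run, inspect split reads across every defining junction, including both inclusion junctions of a cassette exon.

If many lack support, the first thing to try within rMATS results, though unvalidated, is to screen the whole list for long-read or split-read evidence of both paths. Pool conditions so that real switches survive. Do not simply prune the annotation hard, because omitting expressed isoforms loses real events.

If the extra calls are rare or well supported, keep rMATS and the full annotation. Otherwise, switch to EventPointer BAM or verify both paths before reporting an event, and confirm important ones by RT-PCR.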